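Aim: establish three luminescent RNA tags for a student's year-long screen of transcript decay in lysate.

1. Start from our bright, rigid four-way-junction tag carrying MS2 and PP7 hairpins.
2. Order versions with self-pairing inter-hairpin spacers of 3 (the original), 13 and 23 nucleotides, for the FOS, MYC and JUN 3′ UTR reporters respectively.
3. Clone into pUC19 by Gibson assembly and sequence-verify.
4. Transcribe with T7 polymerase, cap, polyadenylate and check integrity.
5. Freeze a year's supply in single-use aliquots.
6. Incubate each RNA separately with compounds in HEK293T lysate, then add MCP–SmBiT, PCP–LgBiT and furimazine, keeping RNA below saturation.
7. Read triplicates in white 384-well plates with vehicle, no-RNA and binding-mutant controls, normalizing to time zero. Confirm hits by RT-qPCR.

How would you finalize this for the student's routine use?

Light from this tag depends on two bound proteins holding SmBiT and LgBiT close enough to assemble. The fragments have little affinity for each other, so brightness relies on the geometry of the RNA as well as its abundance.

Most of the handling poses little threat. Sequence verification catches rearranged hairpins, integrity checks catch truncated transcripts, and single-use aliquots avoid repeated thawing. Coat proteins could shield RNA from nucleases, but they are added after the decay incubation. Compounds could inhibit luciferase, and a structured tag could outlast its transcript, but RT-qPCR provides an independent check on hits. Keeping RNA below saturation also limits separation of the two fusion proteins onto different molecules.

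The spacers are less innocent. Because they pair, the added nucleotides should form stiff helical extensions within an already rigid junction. How far will each extension turn the hairpins? A self-pairing spacer supplies both strands, so ten added nucleotides make about five pairs. At 33 degrees per pair, MYC's tag rotates about 165 degrees, turning the luciferase halves apart and risking near-background signal that normalization cannot rescue. JUN's ten pairs give about 330 degrees, so its signal should return, though probably only partly, given nearly three extra nanometres.

This alternation requires a paired spacer in a rigid scaffold, and both apply here. An unstructured spacer would swivel, while ten nucleotides added to each strand would roughly preserve orientation.

Since each RNA is read separately, different tags gain nothing. I would use the original three-nucleotide spacer for FOS, MYC and JUN alike.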